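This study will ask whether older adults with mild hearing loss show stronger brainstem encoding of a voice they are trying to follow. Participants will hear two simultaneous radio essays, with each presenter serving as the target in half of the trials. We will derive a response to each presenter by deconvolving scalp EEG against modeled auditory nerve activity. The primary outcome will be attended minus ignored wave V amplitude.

In normal-hearing adults hearing resynthesized audiobooks, half-second pauses evoke attention-dependent cortical activity, which deconvolution smears across zero lag, where it can imitate a brainstem effect. Because our listeners and material differ, we will choose a pause threshold by averaging unmasked EEG around silences of various lengths. Wherever either presenter's silence exceeds it, we will zero the EEG, preserving timing, and derive both responses from that recording.

Balancing presenters leaves differences between essays uncontrolled, so every excerpt will be both attended and ignored, in counterbalanced order. We will interpret wave V only after the negative-lag baselines agree.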